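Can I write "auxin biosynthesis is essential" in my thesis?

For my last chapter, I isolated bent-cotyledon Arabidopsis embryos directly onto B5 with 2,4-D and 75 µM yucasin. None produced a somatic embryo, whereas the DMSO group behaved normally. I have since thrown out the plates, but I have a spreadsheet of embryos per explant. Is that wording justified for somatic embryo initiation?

Not yet, because your spreadsheet cannot distinguish blocked initiation from death. Yucasin can kill all the explants when applied immediately after isolation, however healthy the DMSO group looks. Report this run as inconclusive.

Repeat it, giving all embryos one day on induction medium without yucasin before moving them to inhibitor or matched DMSO. Track survival and growth in their own columns, and interpret embryo loss only in living tissue. Since the lethality is known from just one laboratory, include your original schedule too and watch for bleaching and arrest.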